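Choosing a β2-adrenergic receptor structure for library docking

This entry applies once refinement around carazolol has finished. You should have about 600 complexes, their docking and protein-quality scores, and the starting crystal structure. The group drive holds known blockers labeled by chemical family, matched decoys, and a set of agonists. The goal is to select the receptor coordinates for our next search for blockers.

How closely a refined ligand matches the crystal pose is an unreliable guide to how its pocket screens. Flipped poses and poses lacking the salt bridge can leave excellent pockets, and near-native ones can underperform the crystal.

1. Set aside some blockers, because selecting and judging a winner on the same compounds flatters it.

2. Sum the normalized docking and protein-quality scores with equal weights and retain about 25 complexes. Apply no RMSD or contact requirement, since either could remove the best model.

3. Fingerprint these and the crystal so that binding patterns can be compared. Give each pocket residue bits for hydrophobic, aromatic, ionic, and strong and weak hydrogen-bond interactions, separating charge signs and donors from acceptors.

4. Cluster hierarchically using 1 − (shared interactions / interactions in either complex). Cut at 0.6, then adjust to get a handful of groups, which keeps testing affordable.

5. Advance the top scorer from every cluster, including singletons and flipped poses. This step matters most, as it gives each binding pattern a trial. Test small clusters in full if you can, because lower-ranked members sometimes win.

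6. Dock blockers, decoys and agonists into each candidate and the crystal, keeping the best of three runs to reduce sampling noise.

7. Plot true-positive rate against the square root of false-positive rate, which stresses early hits. From the area A, report 100 × (A − 1/3)/(2/3), where zero means random. Score blockers against decoys and, separately, against agonists.

8. At 1%, 5% and 10%, divide the fraction of each family recovered by the fraction of the library selected. Refinement favors carazolol-like compounds, so one family could explain a gain.

9. Pick the structure covering the chemistry you want, even if it is the crystal, and confirm it on the reserved blockers. The supporting evidence is narrow, and winning does not make a pose physically correct.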